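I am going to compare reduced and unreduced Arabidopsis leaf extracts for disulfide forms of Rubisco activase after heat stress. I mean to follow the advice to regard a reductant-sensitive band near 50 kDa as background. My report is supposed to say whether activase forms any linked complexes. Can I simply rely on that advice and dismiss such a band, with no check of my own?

The Rubisco large subunit (RbcL) runs near 50 kDa, and activase blots gain signal there without reductant, probably by nonspecific antibody binding. That makes background the right provisional call, but a real complex could share the position, and my report turns on it. I'll first confirm the overlap using paired lanes and a total-protein stain. Then I need unreduced knockout extract with matched RbcL. Full persistence lets me dismiss the band, while partial loss may mean a mixture. I'll report a complex only if it disappears there and independently proves to contain activase.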